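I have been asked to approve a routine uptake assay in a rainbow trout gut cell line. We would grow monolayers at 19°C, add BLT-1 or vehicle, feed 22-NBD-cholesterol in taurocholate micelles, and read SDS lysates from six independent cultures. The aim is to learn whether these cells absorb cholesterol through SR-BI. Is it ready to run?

What stops me is that the conclusion concerns a natural molecule, while all the data would come from one derivative. An extra group changes shape and stickiness, and with them the available partners. I remember that a light-driven pump can seem dead in frog eggs merely because a tag is fused to its tail.

Our equivalent of that tag is NBD. If it lets the sterol in without SR-BI, inhibition will look too weak, and we could announce a species difference that really belongs to the dye. For trout I can only suspect this. In Caco-2 cells, though, NBD uptake can be unaffected by BLT-1, probably because it is passive, while 21-methylpyrenyl-cholesterol uptake falls by over 60%.

So the plan isn't ready: this probe can hide SR-BI in six cultures or sixty. Results elsewhere are mixed, and deleting SR-BI can lower NBD uptake in mouse macrophages, so I need our own check. I will compare both probes at 5 µM in 5 mM taurocholate micelles, with and without 10 µM BLT-1, and proceed with the responsive one. If neither responds, I will check receptor expression and whether BLT-1 inhibits the trout protein.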